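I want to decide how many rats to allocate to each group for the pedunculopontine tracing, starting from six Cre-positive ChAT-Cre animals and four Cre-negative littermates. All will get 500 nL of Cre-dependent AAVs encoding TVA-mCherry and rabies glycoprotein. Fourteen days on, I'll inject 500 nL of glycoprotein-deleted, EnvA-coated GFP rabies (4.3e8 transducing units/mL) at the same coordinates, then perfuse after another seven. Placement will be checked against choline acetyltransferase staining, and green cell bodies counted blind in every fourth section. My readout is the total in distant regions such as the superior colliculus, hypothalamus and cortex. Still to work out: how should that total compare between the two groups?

Distant labelling requires two events: EnvA-coated rabies must enter a cell expressing TVA, and that cell must supply enough glycoprotein for spread to its presynaptic partners. In Cre-positive rats, cholinergic pedunculopontine neurons should meet both conditions, and fourteen days for helper expression followed by seven for spread is adequate.

The helper AAVs can also express weakly without Cre. Because very little TVA permits entry, Cre-negative rats may have green cells near the injection, even without visible mCherry. Spread needs much more glycoprotein than leak usually supplies, however, so these cells should be dead ends that contribute almost nothing to a distant count.

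The rabies stock could also contain particles retaining their native coat, which would infect axon terminals directly and label distant cell bodies in either genotype. The injection delivers about 215,000 transducing units. Contamination at an illustrative one in ten thousand would mean roughly twenty such particles, with only about a quarter of any resulting cells sampled. Rivalling genuine tracing would require a badly pseudotyped batch, which the negative animals would reveal.

Finally, the pipette may pass through cortex and colliculus, leaving autofluorescent debris and a little refluxed virus. This could produce a few apparent inputs along the track, but not widespread labelling. Counting only cells with neuronal morphology and excluding the same track margin in both groups deals with it.

The distant total should therefore be far higher in Cre-positive rats, roughly hundreds to thousands of counted cells per well-placed injection, against zero or a handful in Cre-negative littermates. Genotype already fixes the allocation, and using all six positives for tracing and all four negatives as controls is sensible. The larger tracing group allows for missed placements and variable starter numbers, while four controls suffice to show a near-zero background.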